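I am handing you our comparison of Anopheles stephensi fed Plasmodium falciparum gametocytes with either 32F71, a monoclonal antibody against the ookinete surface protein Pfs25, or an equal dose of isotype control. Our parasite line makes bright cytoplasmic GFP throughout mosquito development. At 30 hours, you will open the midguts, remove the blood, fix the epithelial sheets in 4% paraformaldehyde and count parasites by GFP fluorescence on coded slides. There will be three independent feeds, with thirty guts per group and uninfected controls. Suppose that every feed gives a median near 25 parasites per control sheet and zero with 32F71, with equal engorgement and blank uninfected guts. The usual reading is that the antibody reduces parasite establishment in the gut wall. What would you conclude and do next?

Counting parasites on a washed gut sheet works if the treatment changes how many are there without changing how easily they are seen. The first thing to ask is whether that holds with an antibody in the meal. These stages are often detected by staining Pfs25, and bound 32F71 could block such a stain and produce a false zero. Your signal, however, comes from GFP in the cytoplasm, which an antibody on the surface cannot mask. Both groups receive the same fixation, and the controls show that the fluorescence survives it.

Could the antibody leave parasites in the wall but make them dark? Dead or lysed ookinetes can lose GFP, so some might invade and die unseen. Those parasites have failed to establish, though, so this would affect the mechanism while leaving your claim intact. I see no good reason for a surface antibody to switch off bright, already accumulated GFP in healthy parasites.

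Removing the blood also discards any ookinetes stranded in the lumen. That would spoil a claim about how many ookinetes formed, but it is the right separation for a claim about the wall. Loosely attached parasites might contribute to control counts, yet attachment is itself a step towards establishment.

Timing deserves a thought, because I know that P. falciparum crosses the epithelium at roughly 24 to 36 hours, so a delay could contribute to a deficit at 30. Still, the controls are well colonised by then, and antibodies to Pfs25 are known to reduce later oocyst numbers, which makes mere postponement an unlikely explanation. Equal engorgement, the isotype control, coded slides and three concordant feeds leave little room for meal size, nonspecific antibody effects or counting bias.

I would conclude with high confidence that 32F71 strongly reduces parasite establishment in the gut wall at 30 hours. I would run the comparison as designed and, given those results, report the counts per gut and the proportion of infected guts for each feed, with no additional control.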